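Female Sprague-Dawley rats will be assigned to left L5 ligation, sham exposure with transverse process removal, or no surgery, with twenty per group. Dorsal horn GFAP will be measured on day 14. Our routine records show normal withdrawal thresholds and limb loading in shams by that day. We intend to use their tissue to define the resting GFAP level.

Because routine checks miss exaggerated reactions to painful forces, we will grade responses up to 100 g, preoperatively and on day 14, from 0 (none) through 2 (withdrawal) to 4 (licking or biting). We will calculate the area under max(mean score − 1.2, 0) between each paw's preoperative threshold and 100 g. Shams qualify as recovered only if the confidence interval for their left-paw change in area, minus the naive change, excludes a meaningful excess. Reports vary between laboratories and may not extend to females, so this cohort must be checked directly.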